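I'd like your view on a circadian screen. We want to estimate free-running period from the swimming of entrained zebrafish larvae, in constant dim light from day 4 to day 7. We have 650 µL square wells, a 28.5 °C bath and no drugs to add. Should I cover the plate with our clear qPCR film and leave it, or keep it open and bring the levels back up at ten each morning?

Your second option puts a 24-hour event into an experiment meant to have none. Any open reservoir that is restored on a timetable acquires a chemical cycle of its own: solutes build up as water escapes, then drop at the refill.

Your larvae would get that salt cycle, plus a disturbance, at the same hour daily. Responses to either could pull the fitted period towards 24 hours and hide a modest mutant phenotype, although that is a suspicion. Behaviour also reportedly holds up less well in refilled plates, perhaps because of the salt swings, and you need a strong final cycle to fit a period.

Take the film. Oxygen is the natural objection, but larvae of this age in wells of this size tolerate sealing without evident harm. Fill to rim level on the evening of day 4, dry the rims, lay the film from one edge to the other, and press around each well. Check detection against video in your dim light, then leave the box shut. Some wells will trap bubbles that can corrupt tracking, so load extra fish, and remove bubbled or leaking wells before fitting any periods.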